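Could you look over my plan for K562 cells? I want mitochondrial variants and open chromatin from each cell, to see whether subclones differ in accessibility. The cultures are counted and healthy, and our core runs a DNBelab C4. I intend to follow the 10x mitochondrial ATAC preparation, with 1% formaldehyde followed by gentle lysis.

Replace the formaldehyde with methanol. On C4, formaldehyde tends to leave under a fifth of fragments mitochondrial, possibly because crosslinks obstruct PCR after encapsulation. Methanol forms no crosslinks, can raise that share above half, and improves transcription start site enrichment.

Resuspend washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, and permeabilize with 0.1% NP-40, omitting Tween-20 and digitonin. Wash before tagmentation. The evidence is limited, so pilot one culture first.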